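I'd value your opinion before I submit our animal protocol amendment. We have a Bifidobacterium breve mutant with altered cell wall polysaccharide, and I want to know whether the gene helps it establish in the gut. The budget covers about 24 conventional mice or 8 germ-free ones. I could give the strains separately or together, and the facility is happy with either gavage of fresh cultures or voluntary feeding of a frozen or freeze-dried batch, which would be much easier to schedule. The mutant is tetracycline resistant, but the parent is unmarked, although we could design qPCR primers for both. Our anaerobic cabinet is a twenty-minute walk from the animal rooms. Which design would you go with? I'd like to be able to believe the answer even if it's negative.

I'd compete the strains 1:1 in conventional mice, since germ-free mice can hide defects that only matter against resident microbiota. Use four to check the parent colonises, then twenty in ten cages, treating cage as the replicate.

Gavage about 10^9 fresh CFU daily for three days, carried in sealed, prereduced tubes. Freezing or drying could selectively damage a wall mutant. Plate leftover inoculum with and without tetracycline for the viable input ratio.

Overnight inocula can hide wall defects that appear only during growth. That's uncertain for B. breve, so first compare both strains' shape and bile survival in exponential and stationary phase. If the mutant's defect varies, give five cages each phase.

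Follow faeces for two to three weeks, then caecal contents, using strain-specific qPCR validated on spiked pretreatment faeces. Tetracycline resistance is common in gut flora, so target the insertion junction.

For a believable negative, require parent persistence and a confidence interval excluding your prespecified meaningful defect, and state the inoculum phase. Include optional single-strain and complementation groups in the amendment, since shared polysaccharide could mask a defect.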